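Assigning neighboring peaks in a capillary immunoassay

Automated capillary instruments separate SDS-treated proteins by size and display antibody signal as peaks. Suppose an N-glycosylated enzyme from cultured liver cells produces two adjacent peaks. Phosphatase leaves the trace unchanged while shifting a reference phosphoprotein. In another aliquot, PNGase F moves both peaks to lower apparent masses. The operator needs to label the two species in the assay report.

Treat the deglycosylated sample with phosphatase, and overlay its trace on that from PNGase F alone. Capillary sizing depends on electrophoretic mobility, so, as on a gel, two forms may withstand either enzyme yet coincide after both. Glycans could disguise the shift, or the phosphate could be sheltered. A responsive reference protein rules out neither.

Begin with one denatured extract containing protease inhibitors and no phosphatase inhibitors. Counter its SDS with nonionic detergent, then prepare enzyme-free, phosphatase, PNGase F and two-enzyme portions. Deglycosylate first, supply the phosphatase's cofactors, and keep all handling identical and compatible with the instrument.

Phosphorylation is the probable cause if adding phosphatase produces one peak with approximately the combined area. Inactivated enzyme should leave two resolved peaks. Persistence after complete digestion points toward cleavage, O-glycosylation or another translation start, although phosphate may resist removal.

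The evidence for this behavior is limited and comes from gels, so confirm the assignment independently, for example by Phos-tag electrophoresis of the deglycosylated extract.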